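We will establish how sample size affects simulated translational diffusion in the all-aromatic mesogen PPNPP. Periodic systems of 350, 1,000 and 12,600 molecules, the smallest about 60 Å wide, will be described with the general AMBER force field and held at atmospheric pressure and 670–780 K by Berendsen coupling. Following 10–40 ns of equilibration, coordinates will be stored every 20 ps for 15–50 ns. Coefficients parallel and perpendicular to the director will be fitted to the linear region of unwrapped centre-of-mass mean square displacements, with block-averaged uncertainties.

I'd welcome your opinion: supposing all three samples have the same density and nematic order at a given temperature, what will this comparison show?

Pressure coupling rescales coordinates at every step, and the fractional fluctuations are largest in the smallest box, so it is worth asking whether this could imitate a size effect. For a typical liquid compressibility, a 60 Å box at these temperatures fluctuates in width by roughly 0.1–0.2 Å, and Berendsen coupling tends to suppress even that. The changes alternate in sign once the density has settled. A small mesogen this hot should meanwhile travel many tens of ångströms during production. With properly unwrapped trajectories, rescaling is far too small to alter the fitted slopes appreciably.

The comparison should show a real size dependence, with diffusion generally faster in larger boxes of the same shape, despite equal density and order. A moving molecule sets up a long-ranged flow, and in a periodic system with fixed total momentum, the compensating backflow slows it. For an isotropic liquid in a cubic box of width L, the deficit in D is about 2.84kT/(6πηL), where η is the viscosity.

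Similarly shaped boxes would here be about 60, 85 and 200 Å wide. Taking an illustrative viscosity of 1 mPa·s gives rough deficits of 2.5, 1.8 and 0.8 × 10⁻¹⁰ m²/s. If the coefficients are of order 10⁻⁹ m²/s, the smallest and largest systems would differ by roughly 20%, while the gap between 350 and 1,000 molecules would be harder to resolve. The exact corrections depend on direction in a nematic, and an elongated box can change their size or even their sign.

Diffusion should remain faster along the director than across it at every size within the nematic range. The design is suitable for measuring the effect: keep the box proportions alike, plot each coefficient against 1/L at each temperature, and take the intercept as the bulk estimate.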